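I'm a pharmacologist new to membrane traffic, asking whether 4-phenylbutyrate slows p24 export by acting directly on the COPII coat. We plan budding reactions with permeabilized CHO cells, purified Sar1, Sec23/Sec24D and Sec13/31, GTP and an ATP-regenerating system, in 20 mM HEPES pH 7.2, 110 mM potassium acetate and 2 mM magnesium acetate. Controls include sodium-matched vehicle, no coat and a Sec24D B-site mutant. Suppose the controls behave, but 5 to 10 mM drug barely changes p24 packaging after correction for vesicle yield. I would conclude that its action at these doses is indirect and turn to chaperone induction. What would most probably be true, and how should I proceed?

The proposed direct mechanism is competition at the Sec24 B site, where a basic pocket recognizes the terminal carboxylate and hydrophobic residues of a p24 tail. Phenylbutyrate, a carboxylate attached to a phenyl group, is a plausible weak mimic. A negative result counts against this only if the drug had a fair chance to occupy the pocket.

The membranes could absorb or metabolize some drug during incubation, but washed, permeabilized cells are unlikely to exhaust a millimolar supply. Sodium is controlled, and the no-coat reaction excludes simple leakage. The mutant shows that packaging needs the B site, although it does not show that the assay is sensitive to a weak competitor.

That leaves the medium in which the coat is working. It contains 114 mM acetate, itself a small carboxylate, at roughly 11 to 23 times the drug concentration. Acetate lacks the phenyl group and should bind much less well, but at that excess it could occupy a substantial share of the pockets and raise the dose needed for inhibition. Oligomeric p24 could still be captured through multiple contacts with the assembled coat, so every control could behave normally. Intact cells contain nowhere near that much acetate.

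The more probable reading is therefore that a direct effect has been masked, with acetate the leading suspect. This is a moderately confident inference from the chemistry, and the null result would not justify turning to chaperones yet.

Repeat the dose response with potassium and magnesium chloride replacing the acetate salts, alongside the original buffer at matched ionic strength, confirming that budding remains adequate. Also measure displacement of a labeled p24 tail peptide from purified Sec23/Sec24D in both buffers. Inhibition that emerges without acetate would support direct action, while continued inactivity in both assays would justify pursuing an indirect mechanism.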